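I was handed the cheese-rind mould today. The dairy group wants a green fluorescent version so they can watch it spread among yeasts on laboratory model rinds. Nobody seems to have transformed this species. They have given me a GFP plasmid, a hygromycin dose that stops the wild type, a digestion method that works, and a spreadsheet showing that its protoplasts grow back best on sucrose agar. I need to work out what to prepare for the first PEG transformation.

It is tempting to put sucrose in everything, but that spreadsheet only tells me about regrowth. The sugar present while the cells meet DNA and PEG can determine whether I get transformants at all, and the best one for regrowth may be nearly useless there. Ilyonectria can behave that way, regenerating best on sucrose yet transforming far better in mannitol. The evidence is sparse and nobody knows the reason, so for my mould mannitol is only a contender.

First, I need mannitol, sorbitol and sucrose buffers. For 100 mL of each, I'll use 20 g of the sugar, 0.735 g CaCl₂·2H₂O and 5 mL of 1 M Tris-HCl at pH 8.0. The mannitol will barely dissolve, which is no reason to drop it. I'll warm it and look for crystals before use.

Next, I'll make PEG4000 at 20%, 40% and 60% in every buffer. If I tuned PEG in the wrong sugar, I could see zeros throughout and learn nothing. Triplicates bring me to 27 tubes. My sucrose is only 0.58 M against 1.10 M for the others, so I'll add a set at 376 g/L, plus controls without DNA.

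On the day, I'll split one digest among the buffers at 2 × 10⁷ protoplasts/mL. Every 200 µL portion gets 10 µg plasmid and 30 minutes on ice, followed by 1 mL of its own PEG, added slowly, and 30 minutes more. Overnight recovery and selective agar must be the same for all, or I won't know what caused a difference.

Whichever pairing gives the most transformants becomes our protocol. The spreadsheet does make sucrose a reasonable choice for the plates, provided they calculated regeneration as 100 × (colonies with osmoticum − colonies without) / protoplasts plated.

Before handing over any lines, I'll subculture six times and check PCR and fluorescence alongside the parent.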